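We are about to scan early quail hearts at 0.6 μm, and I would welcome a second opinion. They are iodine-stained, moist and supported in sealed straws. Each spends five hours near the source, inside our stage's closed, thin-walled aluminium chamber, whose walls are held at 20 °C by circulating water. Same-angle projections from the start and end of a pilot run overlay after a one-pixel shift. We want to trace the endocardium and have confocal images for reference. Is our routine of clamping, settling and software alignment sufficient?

Yes, your routine suits this setup. The usual worry with long submicron scans of embryonic hearts is that an exposed tube absorbs radiant heat from the nearby source. Single-cell layers can then deform in ways that alignment cannot repair, and layers of reflective Mylar around the tube are the precaution.

Your straws are enclosed by metal held at 20 °C. That wall intercepts the source's thermal radiation, and the water carries the heat away, so film on the straw would have no work to do. Your overlaying projections are consistent with a simple rigid shift, which software corrects well.

Clamp each straw, close the chamber and allow the heart to reach the set temperature. Confirm clearance over the whole rotation, acquire at 0.6 μm, and align and reconstruct as you normally would. Then inspect the endocardium for sharpness and continuity, and confirm its identity in histological sections. Use your confocal images to judge lumen shape, because staining can shrink a heart before it ever reaches the scanner.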